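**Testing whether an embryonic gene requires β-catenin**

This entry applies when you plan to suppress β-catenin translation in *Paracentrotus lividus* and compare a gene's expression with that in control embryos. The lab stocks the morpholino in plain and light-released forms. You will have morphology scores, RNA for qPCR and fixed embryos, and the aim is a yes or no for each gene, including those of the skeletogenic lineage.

Most people would fertilize, release the morpholino promptly, and accept animalization as proof of a full knockdown. However, release at 20 minutes animalizes most embryos while leaving β-catenin-dependent skeletogenic transcripts close to control levels.

1. Inject the plain form into unfertilized eggs, and compare any later block with this group and controls. This step matters most, because a block already active at fertilization removes skeletogenic expression.
2. Measure *tbr* and *foxA* beside your gene, since the early block removes both. Loss of the endoderm marker *foxA* alone cannot show promptness, as even release at 4 hours removes it.
3. Perform in situ hybridization. After release at 20 minutes, *tbr* occupies fewer, patchy cells, a defect that qPCR misses.
4. Collect two stages to distinguish activation from maintenance. Use 10 and 15 hours at 18°C, and recheck these times at other temperatures.
5. Record dependence if the early block removes expression. Record independence only if level and pattern withstand an early block that eliminates both markers. Enter an unchanged result from a later block alone as inconclusive.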